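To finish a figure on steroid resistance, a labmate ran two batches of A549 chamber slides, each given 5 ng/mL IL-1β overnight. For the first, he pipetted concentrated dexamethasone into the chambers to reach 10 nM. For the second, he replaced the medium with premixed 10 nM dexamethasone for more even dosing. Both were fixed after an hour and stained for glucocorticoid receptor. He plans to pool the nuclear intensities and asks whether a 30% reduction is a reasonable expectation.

These batches should be analyzed separately. Pipetting steroid into the chambers left IL-1β present, whereas replacing the medium removed it. Inhibition seems to require both a long exposure and cytokine during the challenge, and it need not survive an hour without it. He should expect roughly 70% of the steroid-only signal in the first batch and roughly 100% in the second. Their average would describe neither treatment.

He can keep the premix if he includes 5 ng/mL IL-1β in it. Since schedule is currently confounded with batch, he should run steroid alone, pretreatment alone, co-treatment alone and continuous exposure side by side, with matched medium changes and vehicle and cytokine-only controls. Co-treatment alone should do little. Each arm is scored as 100 × its nuclear intensity / steroid-only intensity, and the comparison is repeated on independent days.

The evidence behind these estimates is limited, and washout could leave a small deficit, so he should show confidence intervals. His legend should state what the medium contained during the final hour.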